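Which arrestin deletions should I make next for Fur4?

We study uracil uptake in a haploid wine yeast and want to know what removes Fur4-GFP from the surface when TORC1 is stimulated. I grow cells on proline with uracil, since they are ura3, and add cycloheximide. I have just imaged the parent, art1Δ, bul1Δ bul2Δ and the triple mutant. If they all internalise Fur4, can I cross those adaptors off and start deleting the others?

Not from that medium alone. For Can1 in Σ1278b, cycloheximide bypasses Art1 and Bul1/2 on proline, yet needs Bul1/2 on ammonium. The evidence for that bypass is limited, and Fur4 in wine yeast may differ, so pilot both nitrogen sources.

First restore URA3 and omit uracil, because a transporter's substrate can itself trigger removal. Grow the strains, plus an Rsp5-deficient control, in minimal medium at pH 6.1 with either proline or 10 mM ammonium sulfate. Check that Fur4 stays at the surface on ammonium, since that condition is otherwise unusable.

Express the fusion from a galactose-inducible promoter, add 3% glucose for an hour, and then give 50 µg/mL cycloheximide for three hours. Using ellipses inside and outside the membrane, calculate mean membrane intensity over mean internal intensity. A required adaptor is one whose deletion prevents the drop relative to untreated cells.

Cycloheximide can raise TORC1 activity even on ammonium, which you can confirm through a rapamycin-sensitive Npr1 shift. Report the requirements for each medium before making more deletions.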